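Two genes, sod-3 and mtl-1, are what worm biologists watch to see whether the regulator DAF-16 is working. Yet one sensory mutant needs DAF-16 for its long life and turns up neither. For unknown reasons, it mainly turns other targets down.

In yeast, binding between two proteins can be made to produce a colony. But if one partner is rapidly destroyed, a real pair may produce nothing, probably because too little remains to support growth. Both tests ask for something beyond the activity itself, and lose whatever cannot supply it.

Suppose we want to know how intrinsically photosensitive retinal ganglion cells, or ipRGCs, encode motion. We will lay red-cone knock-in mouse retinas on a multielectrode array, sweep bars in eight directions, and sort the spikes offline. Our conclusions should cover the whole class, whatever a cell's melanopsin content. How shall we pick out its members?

You might block synapses and see what still fires to light. But spiking unaided is our equivalent of making a colony. A weak melanopsin current probably only adjusts firing that synapses drive. Blockade with 10 s steps can find just a third of putative ipRGCs, probably mostly the sensitive M1 type, whose motion responses we would then attribute to everyone. Laboratories disagree about this, so check your own yield against a second classifier.

Before adding drugs, interleave ten 10 s steps each of melanopsin-high and melanopsin-low light, matched for cones and both saturating rods. Pass units that fire more late in the high step (p < 0.0025) without an equivalent increase at onset. Then run blockade, and take units passing either test into the motion analysis, because the two can find almost separate populations.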